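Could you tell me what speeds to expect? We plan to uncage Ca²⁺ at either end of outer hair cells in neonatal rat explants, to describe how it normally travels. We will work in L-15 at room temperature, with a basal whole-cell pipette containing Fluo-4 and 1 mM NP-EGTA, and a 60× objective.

You would be calling a cell normal while an instrument controls it, and imposed control often changes the quantity being measured. Electrically pacing cultured heart cells, for instance, can conceal genetic differences in beat duration.

Your pipette exchanges native buffers for an endless supply of Ca²⁺-binding cage, which probably absorbs incoming signals. Expect something like 6 µm/s toward the base and double that toward the apex, inviting a false claim of polarity.

For normal behaviour, use ester loading and leave the cells unpatched. Give them 20 µM each of NP-EGTA AM and Fluo-4 AM, with 250 µM sulfinpyrazone, for 40 minutes at 37°C, then rinse three times and image straight away. Comparing similar responses within one batch, expect roughly 15–20 µm/s both ways, though the evidence is thin.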